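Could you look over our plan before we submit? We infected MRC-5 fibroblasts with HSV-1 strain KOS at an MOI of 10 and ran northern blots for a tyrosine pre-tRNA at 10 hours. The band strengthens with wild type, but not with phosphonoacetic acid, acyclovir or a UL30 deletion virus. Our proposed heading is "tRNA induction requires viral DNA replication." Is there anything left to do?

Test an ICP4 mutant before using that heading. All three blocks also cut total viral RNA, whereas this mutant transcribes abundantly without replicating. Run it alongside them, verify it by genome qPCR, and confirm the precursor signal with a second assay. For every condition, spike equal total RNA before ribodepletion, check that rRNA holds steady, and compare viral reads per million spike-in reads. If the mutant induces pre-tRNA, replication is not strictly required, although RNA amount remains an unproven explanation. A negative result is ambiguous unless its viral RNA reaches inducing levels.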